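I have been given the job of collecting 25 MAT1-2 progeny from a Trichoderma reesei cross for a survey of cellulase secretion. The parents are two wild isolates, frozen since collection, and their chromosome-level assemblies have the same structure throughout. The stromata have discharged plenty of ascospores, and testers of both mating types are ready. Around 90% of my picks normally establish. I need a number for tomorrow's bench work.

I will plan on half the progeny being MAT1-2. That assumption becomes unsafe when a parent is mutagenized or rearranged, because spore death can deplete linked alleles among the survivors. These parents are wild and their karyotypes match, so I have no reason to run a pilot or budget for a skew.

Fifty isolates would give 25 on average. For about 95% assurance, I need the smallest n with 0.5n − 1.645√(0.25n) ≥ 24.5, which is 62. Dividing by 0.9, I will pick 69 germlings and type the resulting cultures as usual.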